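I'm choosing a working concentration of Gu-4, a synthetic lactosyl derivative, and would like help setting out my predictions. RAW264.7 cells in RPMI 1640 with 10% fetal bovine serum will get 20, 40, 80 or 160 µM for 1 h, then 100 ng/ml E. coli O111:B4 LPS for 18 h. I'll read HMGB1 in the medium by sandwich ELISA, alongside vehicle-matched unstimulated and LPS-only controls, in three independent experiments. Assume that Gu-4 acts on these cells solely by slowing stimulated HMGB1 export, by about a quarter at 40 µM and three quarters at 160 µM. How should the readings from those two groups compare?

I first wonder whether the cells could run out of HMGB1, letting slower exporters catch up. At roughly one to a few million molecules per cell and half a million cells per ml, I estimate a pool of 20–100 ng/ml. Release usually starts only after about 8 hours, however, and continues through 18–24 hours while synthesis goes on. Even if LPS-only cells exported half of a fixed pool, first-order kinetics would put my two groups at about 81% and 32% of the control increment, against 75% and 25% without depletion. Erasing that gap would require the pool to empty early, which seems unlikely.

Next I consider background from serum and dying cells. If it contributes roughly 5 ng/ml and stimulated export adds 30, I would read about 27.5 ng/ml at 40 µM and 12.5 at 160 µM. That compresses the raw ratio but leaves a clear difference. The unstimulated control accounts for serum and basal leakage, though any extra death caused by LPS would leave a small floor. These concentrations could exceed a sensitive ELISA's range, but ordinary dilution handles that.

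I therefore expect the 160 µM group to read clearly lower than the 40 µM group, with both between the unstimulated and LPS-only controls. After subtracting the unstimulated value, I predict about 75% of the LPS response at 40 µM and 25% at 160 µM. That is roughly a threefold difference, and somewhat less in the raw readings.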